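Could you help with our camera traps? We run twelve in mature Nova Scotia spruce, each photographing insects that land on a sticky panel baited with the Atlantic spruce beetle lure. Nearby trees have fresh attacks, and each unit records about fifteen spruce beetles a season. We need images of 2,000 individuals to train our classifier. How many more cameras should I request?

Test the bait before buying cameras. Your frontalin-based lure may not match what your beetles produce. MCOL, seudenol and spruce terpenes, without frontalin, reflects eastern emissions and can bring in roughly four to ten times as many. Evidence beyond New Brunswick is thin, so obtain a local emission profile and adjust the blend to it. Then randomize that blend without frontalin, the same with frontalin, and your current lure within ten blocks of plain sticky panels, keeping terpenes equal. Divide 2,000 by the winner's verified catch per panel to get your camera total.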